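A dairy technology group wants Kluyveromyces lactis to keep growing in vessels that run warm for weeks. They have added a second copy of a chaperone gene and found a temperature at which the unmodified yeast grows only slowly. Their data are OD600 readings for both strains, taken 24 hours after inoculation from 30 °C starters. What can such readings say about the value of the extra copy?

A verdict of "no benefit" drawn from these readings could discard a useful strain. To see why, follow the material in the inoculum.

Each cell arrives with an amount M of enzymes and lipids made at 30 °C. Division shares this out, leaving roughly M/2^n after n doublings. While that inheritance supports both strains, they may grow alike, perhaps for a day or two. This mechanism is plausible but untested, so the delay in K. lactis must be measured.

Within one flask, n is approximately log2(final OD600 / starting OD600). An eightfold increase therefore leaves an eighth of M. Waiting after saturation barely raises n, whereas repeated dilution lets doublings accumulate.

The procedure follows from this. Maintain five separate lineages per strain at the warm temperature, reading OD600 and resetting it to 0.1 every 24 hours. Conservation of cells gives transfer volume = 0.1 × final volume / measured OD600. Plot about seven passages, continuing until both strains level off. Since each passage descends from the previous one, average the last three within each lineage, then compare strains with a two-sided Welch's t-test.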